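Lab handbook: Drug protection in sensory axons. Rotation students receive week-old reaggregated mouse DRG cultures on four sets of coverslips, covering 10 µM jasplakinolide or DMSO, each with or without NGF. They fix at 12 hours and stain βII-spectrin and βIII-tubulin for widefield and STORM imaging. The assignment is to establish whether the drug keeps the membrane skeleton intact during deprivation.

1. Choose distal axons, because proximal ones can look disordered even when healthy. Evidence is limited, so check your controls.
2. Pick them in the tubulin channel. This dose leaves most regions periodic but strips spectrin from others, which picking by spectrin would hide.
3. Divide spectrin-positive centerline length by total tubulin centerline length. This captures drug-associated loss, which withdrawal alone should not cause.
4. Subtract the STORM autocorrelation at 95 nm from that at 190 nm. This captures the disorder that withdrawal does cause.
5. Report both numbers and your handling of empty segments, because omitting gaps exaggerates protection and including them mimics disorder.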